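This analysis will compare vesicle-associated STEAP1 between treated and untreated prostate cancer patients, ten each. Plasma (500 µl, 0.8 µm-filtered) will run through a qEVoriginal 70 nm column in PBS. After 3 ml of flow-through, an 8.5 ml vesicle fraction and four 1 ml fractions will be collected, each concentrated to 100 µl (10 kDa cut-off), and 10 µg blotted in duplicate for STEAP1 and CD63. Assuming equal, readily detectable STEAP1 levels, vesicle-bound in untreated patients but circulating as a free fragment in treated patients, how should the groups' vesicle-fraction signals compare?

The obvious expectation is a strong vesicle-fraction signal in untreated patients and little in treated patients, whose free fragment should elute later.

That requires the vesicle fraction to end before soluble protein emerges. On this column, with a bed of roughly 10 ml, vesicles elute in about the first 1.5 to 2 ml after the void. Collecting 8.5 ml extends the fraction to 11.5 ml, taking in most of the soluble plasma protein. The fragment will largely join that pool and, if comfortably above 10 kDa, survive concentration. Each 10 µg load will then be mostly albumin and immunoglobulin in both groups, and CD63 will show only that vesicles are present.

We therefore expect broadly similar STEAP1 signals in the two groups, although the fragment may run as a smaller band. Similar intensity would not show that STEAP1 remains vesicle-bound after treatment. To reveal the difference, we will instead collect 0.5 ml fractions, pool only the early CD63-rich, albumin-poor ones, and blot the later fractions separately.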